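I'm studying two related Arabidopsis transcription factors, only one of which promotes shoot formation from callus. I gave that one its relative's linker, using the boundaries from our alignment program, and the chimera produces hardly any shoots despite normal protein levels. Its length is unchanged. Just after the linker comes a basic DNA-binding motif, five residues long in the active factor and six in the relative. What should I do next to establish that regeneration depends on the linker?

Shoot counts like yours reflect everything that crossed the junction. Alignment programs penalize gaps, so they can match five basic residues to five and leave the donor's sixth in the linker. Your chimera may thus have a lengthened DNA-binding motif, which could account for some or all of its weakness.

Start by counting the basic residues at that junction. If there are six, realign the motifs so that their beginnings and ends coincide, with a gap inside the shorter. Use models to place the upstream cut after the last position structurally shared by the preceding domains. Copy the donor from there until just before its motif, then continue with all five recipient residues. Do not pad the protein back to its old length. Verify both joins.

Next, regenerate callus expressing wild type, the old chimera and the new one at comparable levels. A neutral residue at the extra position would help separate charge from spacing. Claim only the deficit that survives across the chimeras. This concern comes from a single pair of mouse proteins, so your comparison must decide whether it applies in plants.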